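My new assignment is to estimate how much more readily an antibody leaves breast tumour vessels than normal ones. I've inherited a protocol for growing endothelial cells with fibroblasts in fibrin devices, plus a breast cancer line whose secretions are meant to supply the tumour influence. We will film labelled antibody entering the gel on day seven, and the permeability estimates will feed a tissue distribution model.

Working backwards, the model needs permeability, and permeability needs vessels that fill properly. The biggest decision is therefore how much tumour medium I add. A one-to-one blend or anything richer might look more convincing by marker staining, but it tends to produce extreme networks that fill erratically. I'd be measuring the few unrepresentative survivors. About a third is the sensible starting dose.

First, I'll leave roughly a million cancer cells in 20 mL for five days and spin out the debris. I'll incubate a cell-free flask alongside, since carried-over serum and base medium could have effects of their own.

The devices get complete endothelial medium for one day, after which I'll leave out the VEGF and FGF supplements everywhere. That's the background on which a third is known to be workable. At 48 hours I'll begin treatment, making each 9 mL from 3 mL of conditioned medium and 6 mL of fresh medium with the other supplements at 1.5-fold strength.

Every day I'll re-establish about 10 mm between reservoir levels and swap the flow direction, aiming for a few micrometres per second through the gel. Our millilitre reservoirs need new medium every second day. Some breakup near day five is normal, but a detached gel or blocked tracer means cutting the dose.

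Around hour 168, I'll confirm that 70 kDa dextran gets across before introducing antibody in another colour. Treated vessels should look twisted and swollen, about one and a half times the control width, even if length and branching stay similar.

The dose guidance is only qualitative and comes from a different cancer type, so I need a rehearsal with none, a fifth and a third. I'll duplicate it with VEGF and FGF left in, because untreated networks perfuse that way in some hands. The antibody work will use whichever combination gives abnormal vessels that fill dependably.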